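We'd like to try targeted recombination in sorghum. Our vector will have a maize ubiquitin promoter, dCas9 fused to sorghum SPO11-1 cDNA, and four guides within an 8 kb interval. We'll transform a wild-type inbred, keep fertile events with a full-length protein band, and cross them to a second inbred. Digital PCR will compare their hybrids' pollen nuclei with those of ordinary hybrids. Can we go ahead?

You are using a shortened form of a gene, and none of your selection steps asks whether it works. A copy without introns can encode the expected protein yet lack another splice product, or be poorly expressed in the cells that matter. While the native gene is present, it conceals the defect.

Your transformants can be fertile on their own SPO11-1, and a band shows only that protein is made. In rice, the equivalent cDNA fusion can fail to restore mutant fertility even though the genomic one does. The cause is unproven, labs don't all agree, and sorghum may differ. If it behaves similarly, though, you could advance inactive lines and abandon a perfectly good target.

I would hold off and make a genomic version with the introns retained. Obtain a sorghum spo11-1 null, maintain it as a heterozygote, and compare both fusions with dCas9 alone in homozygous mutants. Proceed with a construct that restores seed set and stays intact in anthers.

Also add a blend of pollen from the two inbreds to each PCR run. It contains no true recombinants, so it reveals your error rate, which in rice can be a few per thousand and as large as the real signal. Deduct that rate from both hybrids before comparing them.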